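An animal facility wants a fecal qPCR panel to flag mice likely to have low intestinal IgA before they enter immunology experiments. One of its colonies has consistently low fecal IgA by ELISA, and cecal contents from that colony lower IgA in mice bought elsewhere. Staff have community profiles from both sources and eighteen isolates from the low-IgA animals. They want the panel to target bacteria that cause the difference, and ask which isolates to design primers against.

The panel can only be as good as the experiment that selects its targets, so begin with what produces a positive result.

An isolate changes IgA only if it has the relevant activity, establishes itself, and finds any partners it requires. Whole contents supply drivers and partners together. Their success therefore cannot show that the recipient had those partners. A negative with one isolate in purchased or germ-free mice could remove a true cause from the panel.

The ideal recipient thus lacks the trait but retains the supporting community. That community is known to exist in the affected colony, which leads to the following procedure.

1. Find an antibiotic that brings IgA up to normal in affected mice. Sequence feces to verify that it depletes candidates and spares other residents, since removing partners could conceal a driver.

2. Check that IgA stays normal after withdrawal for the full assay period.

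3. With the drug stopped, gavage each group with one isolate daily for eight days.

4. Give saline to untreated and antibiotic-only mice from the same colony, and call their mean IgA values U and B. Give additional treated groups the pooled isolates, to test the collection, or an unrelated commensal, to test specificity.

5. Call an isolate group's mean I. The effect available to restore is U − B, and the isolate restores I − B, so the fraction restored is (I − B) / (U − B). Zero means no effect, and one means full restoration. Sequence again to see whether the community also shifts back.

6. Design primers for reproducible hits, and validate the panel in independent animals. Test hits in purchased and germ-free mice too, reading failure there as dependence on context.

Evidence for this design is narrow and does not cleanly separate missing partners from poor engraftment, so measure colonization throughout. If no antibiotic durably removes the trait, use pools and leave-one-out mixtures in purchased mice, leaving single-isolate negatives unresolved.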